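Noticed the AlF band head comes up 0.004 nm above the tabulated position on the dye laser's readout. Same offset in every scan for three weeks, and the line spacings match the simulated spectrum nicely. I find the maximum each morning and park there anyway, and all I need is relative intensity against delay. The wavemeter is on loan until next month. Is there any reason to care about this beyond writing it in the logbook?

No, the logbook is enough. A constant 0.004 nm offset is an ordinary calibration error for a dye laser readout, and the matching line spacings show that you have the right band. Since you park on the measured maximum, the absolute wavelength never enters your relative intensities.

Note whether the readout refers to the fundamental or the doubled light, and carry on without waiting for the wavemeter. Only drift during a run would affect your delay profiles, and repeating a delay point near the peak at the end will catch that.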